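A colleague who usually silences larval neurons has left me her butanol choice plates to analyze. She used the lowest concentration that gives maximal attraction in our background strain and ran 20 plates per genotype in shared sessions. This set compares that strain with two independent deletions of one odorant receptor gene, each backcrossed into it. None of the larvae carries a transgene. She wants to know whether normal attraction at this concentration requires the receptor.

The usual approach is to choose the dose from the wild-type response and compare experimental larvae with a matched control, and its flaw appears when neurons are silenced with UAS-TNT. The active strain can lose some attraction without a driver, so a comparison with inactive TNT may blame the neurons for a property of the stock. In that design I would want driverless active TNT larvae, and a dose at which they behave normally.

These animals have no transgenes, however. There is no TNT to leak and no UAS insertion, and the background strain is the proper control for backcrossed deletions. Her dose and comparison can stand.

For each plate I will subtract the solvent count from the odor count and divide by the total in the two zones. With plates as replicates, I will run a one-way ANOVA and compare each deletion with the background strain by Dunnett's test, giving confidence intervals. If both deletions reduce preference, I will tell her that the receptor is needed for normal attraction at this butanol concentration.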